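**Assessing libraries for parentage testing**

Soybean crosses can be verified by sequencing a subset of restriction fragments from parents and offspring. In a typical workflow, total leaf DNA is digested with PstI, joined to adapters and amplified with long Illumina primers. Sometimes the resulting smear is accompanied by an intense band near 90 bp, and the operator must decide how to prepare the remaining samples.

Such bands can arise when primers pair with each other or bind imperfectly to multicopy organelle DNA. Length cannot distinguish these origins. Mitochondria are the probable source in common bean, but soybean requires confirmation. Process total, nuclear, chloroplast, mitochondrial and lambda DNA alongside water. If only total and mitochondrial templates yield the band, lyse organelles in buffered 0.5% Triton X-100 and collect nuclei for extraction at 200 g for 10 minutes. Then use two-step PCR with annealing at 72°C to discourage imperfect binding. Evaluate the result before selecting fragments by size.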